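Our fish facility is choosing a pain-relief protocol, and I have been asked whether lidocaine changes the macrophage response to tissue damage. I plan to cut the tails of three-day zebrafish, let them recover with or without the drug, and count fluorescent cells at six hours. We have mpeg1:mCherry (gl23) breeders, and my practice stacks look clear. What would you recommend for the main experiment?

The allele gl23 stands out, because it labels some neutrophils, and you are imaging at their peak. Counting everything red would overstate macrophages and could blame lidocaine's effects on the wrong cell.

Cross to mpx:GFP (i114) and examine both channels slice by slice. Score cells filled evenly with both colors as neutrophils, and compare only the remaining red cells between treatments. Roughly a seventh of labeled cells may need reassignment, against a fiftieth with the opposite color pairing. These proportions are not widely verified, so establish yours in both groups.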